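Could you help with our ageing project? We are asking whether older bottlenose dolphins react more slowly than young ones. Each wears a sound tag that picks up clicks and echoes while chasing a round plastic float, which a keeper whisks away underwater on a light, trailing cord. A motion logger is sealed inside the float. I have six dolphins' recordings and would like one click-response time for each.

Plot each dolphin's echoes as range against time, keep the sharp reversals, and count from the point where the float stops getting nearer and starts receding. The logger fires while the cord is still straightening and turning the float, which sonar probably barely reveals. That head start can rival the reaction time, so differences in keepers' slack could masquerade as ageing. Measure it on your setup, checking that echo level and slope stay stable meanwhile. Use the logger to compare ages at similar pull strengths, calculated as root-mean-square acceleration, without gravity, over 500 ms from the first jolt.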